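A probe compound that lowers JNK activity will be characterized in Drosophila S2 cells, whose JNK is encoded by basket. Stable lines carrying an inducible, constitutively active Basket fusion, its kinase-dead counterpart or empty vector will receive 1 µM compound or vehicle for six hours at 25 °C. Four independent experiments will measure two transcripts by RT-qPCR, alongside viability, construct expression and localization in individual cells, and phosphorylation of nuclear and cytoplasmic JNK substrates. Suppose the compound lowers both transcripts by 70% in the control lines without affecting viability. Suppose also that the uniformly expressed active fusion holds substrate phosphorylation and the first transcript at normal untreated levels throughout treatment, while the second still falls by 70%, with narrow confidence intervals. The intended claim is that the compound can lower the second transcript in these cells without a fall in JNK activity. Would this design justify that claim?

The claim rests on a transcript that fails to be rescued, so it depends on whether JNK activity was really maintained wherever that transcript fell. Stable S2 populations often express constructs unevenly, and a bulk measurement could conceal many unprotected cells. Here, however, expression is examined cell by cell and is uniform. The second transcript also falls by the full 70%, which a small unprotected minority could not readily explain.

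An active fusion might itself be inhibited by the compound, or be confined to the wrong compartment. Either fault should appear in the localization data or as reduced phosphorylation of nuclear or cytoplasmic substrates, yet phosphorylation holds throughout treatment. It also holds at normal levels, so there is little reason to suspect an artifact of excessive signaling. Rescue of the first transcript shows that the activity reaches gene expression, and the kinase-dead line controls for effects of the fusion protein apart from catalysis.

Could the second transcript depend on another JNK that the fusion does not replace? In mammalian cells, with three JNK genes and several splice forms, that would be a serious possibility. Drosophila has only basket, so the kinase supplied is the one whose activity was lost. A special substrate reached only by endogenous Basket remains conceivable, but nothing points to one, and normal phosphorylation in both compartments makes it a remote explanation for a complete absence of rescue.

General toxicity or a global loss of transcription fits poorly with unchanged viability and a first transcript that stays normal in the same treated cells. That transcript also argues against a shifting reference gene. Four independent experiments with narrow intervals leave little room for a substantial rescue hidden by noise.

The wording asks for no more than these observations supply, since it names no alternative target and is confined to these cells. Given the supposed results, the design would justify the claim with good confidence, and the work should proceed as proposed.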